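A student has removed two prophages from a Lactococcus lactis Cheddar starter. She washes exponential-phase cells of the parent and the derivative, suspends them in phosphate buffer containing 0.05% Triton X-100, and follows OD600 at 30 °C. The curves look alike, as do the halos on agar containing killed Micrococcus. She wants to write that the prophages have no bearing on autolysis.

**1. Is her conclusion justified?**

It is premature. Triton permeabilizes membranes and can erase a strain difference that depends on them. Halos report hydrolase activity and can miss the same difference. Simply omitting Triton may fail too, because lysis at 30 °C can be too weak to separate strains.

**2. Which experiment should come next?**

She needs detergent-free buffer at 37 °C as a main comparison. She should grow at least three cultures per strain to OD600 about 0.6, wash, and resuspend to about 0.7 in 50 mM potassium phosphate, pH 7.0. Each suspension is tested at 30 and 37 °C, with and without 0.05% Triton. Readings every 15 minutes, corrected for blanks, give percentage lysis as 100 × (1 − ODt/OD0).

**3. What would a gap confined to warm, plain buffer mean?**

If it exceeds variation between cultures and recurs on another day, it supports a real strain difference. Alongside equal halos, it suggests a membrane-related change without proving one. Restoring the prophages would test whether their loss caused it.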